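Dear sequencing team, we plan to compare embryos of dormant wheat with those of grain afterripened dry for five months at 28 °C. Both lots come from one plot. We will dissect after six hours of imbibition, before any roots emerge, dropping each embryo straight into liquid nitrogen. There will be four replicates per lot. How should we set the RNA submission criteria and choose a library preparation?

Dear colleagues, most people would first fear RNA decay while dissected embryos sit waiting, which your immediate freezing deals with. The longer wait comes earlier, and only one lot undergoes it. A condition established over a long period often outlives a short spell of common handling. Cultured cells raised in high glucose, for example, show hardly any peroxide-induced linking of the protein p53 even after transfer to buffer, probably because their previous diet still supports removal of the links.

Your five warm months are the diet, and six hours in water is the buffer. If the stored grain retains poorer RNA, our routine RNA Integrity Number (RIN) cutoff of 7 could eliminate half your design.

In red rice, a few months of warm afterripening lower RIN by about two units, to 6–7, although germination is complete. Storage damage is probably involved, and early imbibition does not remove the difference. We can only suspect this in wheat, so please send pilot extracts of both lots, prepared together, with germination counts. Consistently lower afterripened values alongside intact dormant RNA and full germination would indicate a treatment effect. If those values are near 6, we will accept them and use one degradation-tolerant preparation for all eight samples, flagging RIN as confounded with dormancy in the analysis.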